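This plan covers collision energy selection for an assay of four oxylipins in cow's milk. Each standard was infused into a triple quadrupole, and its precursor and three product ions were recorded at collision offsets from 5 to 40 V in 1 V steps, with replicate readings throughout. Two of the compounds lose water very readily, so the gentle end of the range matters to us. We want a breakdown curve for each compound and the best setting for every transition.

The analysis will use the full recorded range. Low settings need special handling when lipid mediators are fragmented on a Q Exactive HF, where relative intensities are often nearly constant below a normalized collision energy of about 18. There, one point inside the flat stretch is enough, and fits are trusted only above it. Our data come from a triple quadrupole with the collision offset set directly in volts. The Q Exactive threshold does not transfer to that scale, and dropping readings below 18 V could remove the very maxima we need for the water losses.

We will average the replicates at each voltage and plot every ion against voltage. For the breakdown curves, each signal will be expressed as a fraction of the summed monitored signal. For the assay, each transition will receive the voltage giving its greatest absolute response, or the middle of the maximum if it is broad.

An optimum at either end of the ramp will prompt a wider ramp. Finally, we will inject spiked milk extract to check the chosen transitions for interference.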